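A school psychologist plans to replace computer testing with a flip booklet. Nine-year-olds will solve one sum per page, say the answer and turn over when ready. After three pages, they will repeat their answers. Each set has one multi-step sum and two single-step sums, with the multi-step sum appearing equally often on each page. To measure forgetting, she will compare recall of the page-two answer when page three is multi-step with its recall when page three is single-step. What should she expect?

Question 1. Which page-two answers will enter each condition?

Writing L for long and S for short, the long wait occurs only in SSL, so all of those answers come from short sums. The short wait occurs in LSS and SLS, so half of those answers come from long sums.

Question 2. What is that likely to do to her result?

Children of this age recall their answers to long, self-paced sums less well, and turning pages leaves the task essentially the same. Her short-wait average will be pulled down by its harder answers. If the effects add, the expected gap equals the loss from the longer wait minus half the long-sum cost. Forgetting could therefore look weak or absent, despite the balanced placement.

Question 3. What should she calculate instead?

She should estimate the cost separately by comparing long-sum and short-sum answers on page three, where no sum follows, although the earlier pages differ. For forgetting, she should match own length by leaving out SLS, and subtract page-two recall in SSL from page-two recall in LSS.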